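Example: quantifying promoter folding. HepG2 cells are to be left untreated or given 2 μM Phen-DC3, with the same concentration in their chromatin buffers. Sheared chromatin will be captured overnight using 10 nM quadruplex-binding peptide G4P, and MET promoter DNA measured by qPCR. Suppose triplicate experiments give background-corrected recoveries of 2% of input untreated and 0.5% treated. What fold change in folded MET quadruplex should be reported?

G4P recovers a DNA fragment only if its quadruplex is both folded and available for binding. The peptide is built from the quadruplex-binding motif of the helicase DHX36, which sits on an exposed terminal G-tetrad. Phen-DC3 binds by stacking on those same tetrad faces. Recovery therefore depends on ligand occupancy as well as on folding.

Here Phen-DC3 remains in the treated chromatin buffers at 2 μM, a 200-fold excess over the 10 nM peptide. Both bind quadruplexes tightly, with affinities roughly in the nanomolar range, so the ligand can be expected to occupy many of the sites that G4P needs. Overnight incubation does not remove this competition, because free ligand is present throughout. The untreated sample faces no competitor, and neither input normalisation nor background subtraction corrects for that difference.

The arithmetic gives 0.5/2 = 0.25, a fourfold fall in recovery. Competition could readily produce that fall with folding unchanged, or even increased, as might be expected from a stabilising ligand. Agreement among triplicates would only show that the effect on capture is reproducible.

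No fold change in folded MET quadruplex should be reported from these data. The supportable statement is that G4P recovery of MET promoter DNA was fourfold lower in the presence of Phen-DC3.

To measure the interference, add 2 μM Phen-DC3 to untreated chromatin only at the capture step, and include a prefolded quadruplex spike-in in each condition. A similar fall would show that competition is sufficient to explain the result. Omitting the ligand from the buffers would help, although some could remain bound from the cell treatment. Estimating folding itself calls for a readout that does not need a free tetrad face, such as chemical footprinting of the promoter in cells.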